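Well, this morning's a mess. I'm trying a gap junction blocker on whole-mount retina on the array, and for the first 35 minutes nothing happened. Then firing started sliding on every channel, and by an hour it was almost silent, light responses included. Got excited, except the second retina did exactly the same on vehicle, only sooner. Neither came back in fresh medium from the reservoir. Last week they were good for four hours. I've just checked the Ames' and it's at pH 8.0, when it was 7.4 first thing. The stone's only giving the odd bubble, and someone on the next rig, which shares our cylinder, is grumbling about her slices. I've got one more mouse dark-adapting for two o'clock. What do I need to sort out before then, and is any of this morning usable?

Your carbogen supply has almost certainly failed. Bicarbonate-buffered Ames' goes alkaline as it loses CO2, so both retinas were probably alkalotic and hypoxic, and the reservoir couldn't rescue them because it was the same medium. With the next rig suffering too, check the cylinder gauge first and swap in 95% oxygen, 5% CO2 if it's empty. If there's pressure, check the regulator, valves and shared line for leaks or kinks. Tell your neighbor now.

Make fresh Ames', since calcium can precipitate at high pH, and bubble it vigorously for at least 30 minutes, dissection medium included. Flush the lines and chamber, then confirm pH 7.3 to 7.4 at recording temperature in both reservoir and chamber, and again 20 minutes later. Don't start on the mouse until it holds. If you can't restore or borrow gas, postpone.

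Nothing from this morning tells you about the blocker, including the uneventful first 35 minutes, because conditions were drifting and the drug may not have equilibrated. Log both retinas as excluded for gas failure.

This afternoon, get 20 to 30 minutes of stable firing and light responses before adding anything, and check pH every half hour. Keep the second retina dark in bubbled Ames' for the vehicle run, since some gap junction blockers, notably carbenoxolone, can suppress light responses themselves.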